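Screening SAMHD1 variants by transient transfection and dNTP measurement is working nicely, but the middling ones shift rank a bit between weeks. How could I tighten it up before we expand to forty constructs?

The likeliest cause is weekly variation in transfection efficiency and expression. Intermediate variants are especially sensitive to dose, and untransfected cells contribute their full dNTP pools to your measurement. I would make these changes:

- Include empty vector, wild type, a dead mutant such as HD206/207AA and two intermediate references in every batch. Express depletion relative to that batch's wild type and dead controls. Keep to a catalytic-site mutant for the dead control, since regulatory mutants such as D137A can look inactive when purified yet partly deplete dNTPs when overexpressed. This varies between labs, so check any such variants against empty vector.
- Measure the transfected fraction with a linked fluorescent reporter, and check SAMHD1 protein in a parallel well to distinguish poor expression from poor activity.
- Titrate the plasmid until wild type falls just short of maximal depletion, keeping total DNA constant and preparing all plasmids the same way.
- Fix the seeding density, passage range, serum lot and harvest time, because dNTP pools track the cell cycle. Normalize to cell number.
- Run three independent transfections on different days, randomizing variants across plates and extraction order.

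Try this on five or six middling variants for two or three weeks before expanding. If they still swap places within overlapping confidence intervals, report them as one intermediate class, since they may really be similar. Where the exact order matters, sort a narrow reporter window or make inducible lines at a single integration site.

A large batch of control extract, frozen in single-use aliquots, will also show whether any remaining drift comes from the assay itself.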